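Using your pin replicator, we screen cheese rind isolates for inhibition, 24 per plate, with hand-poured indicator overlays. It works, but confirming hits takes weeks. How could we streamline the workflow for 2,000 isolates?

I'd keep the pinning and put a quick triage between the screen and full confirmation, since those weeks are probably going on false positives and repeat isolations of the same strain.

1. Array everything once in 96-well plates, with duplicate stocks in 15 to 20% glycerol at -80°C. With a known producer, a non-producer and a blank on each, you need 22 plates. Group by growth rate, and keep moulds and spreaders separate.

2. Pilot 96 spots on rectangular single-well plates, using isolates you have already scored. Drop to 48 if zones merge. Buffered agar with no more than about 0.2% glucose will reduce acid zones.

3. Standardise the overlays. Dispense a fixed volume, about 10 mL of 0.7% agar at 45°C, seeded at 100,000 to a million CFU/mL from a single frozen indicator batch. Pinning directly onto seeded agar is quicker still, but can miss slow producers.

4. Screen in duplicate, pouring the two overlays from opposite ends, then scan the plates and measure from colony edge to zone edge. Advance isolates that score twice, and re-pin them together onto one well-spaced set of plates, streaking for purity the same day. If you see clear streaks or detached patches, the overlay may have carried a poorly diffusing inhibitor away from its producer. Retest the possible sources one per plate rather than crediting the nearest colony.

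5. Dereplicate by MALDI-TOF or 16S, combined with inhibition pattern and source cheese. Keep two or three per group, since production varies within species.

6. Characterise the survivors in one batch. Spot 2 to 5 µL of proteinase K at 10 to 20 mg/mL beside one colony and catalase beside a replicate, an hour or two before overlaying. A notch in the zone indicates a peptide or peroxide, respectively. Test neutralised, cell-free supernatants alongside, but keep strong hits that only work on agar or resist protease.

7. Retest the best 10 to 20 from single colonies, sequence them and run antiSMASH and BAGEL.

Stagger batches of about 500 so that triage overlaps the next screen. For reasonably fast growers, expect a shortlist within a week to ten days of a hit.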